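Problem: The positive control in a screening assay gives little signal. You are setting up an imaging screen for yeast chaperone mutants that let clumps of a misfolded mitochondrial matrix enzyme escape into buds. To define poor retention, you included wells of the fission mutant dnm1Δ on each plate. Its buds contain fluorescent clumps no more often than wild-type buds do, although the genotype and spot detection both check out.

Likely cause: The control has changed mitochondrial shape. Cells without Dnm1 keep fusing their mitochondria into nets, where aggregates tend to collect. Fewer separate bodies mean fewer chances to enter a bud, so retention can look normal or improved. Dividing by the bud's mitochondrial volume will not help, because the clumps are not spread evenly.

Remedy:

1. Overlay the clumps on a mitochondrial marker and see whether they sit in nets.
2. Delete FZO1 in the dnm1Δ strain and make this your candidate control. Removing fusion first risks mitochondrial DNA loss.
3. Take frames about ten seconds apart to confirm tubules that do not divide.
4. Build dnm1Δ mgm1Δ as well. Its matrix is thought to be discontinuous, which should suppress the remaining clustering and give the most inheritance.
5. Induce the enzyme for about 90 minutes, follow cells for at least 90 more, and score buds from mothers with similar starting counts.

Caution: These expectations rest on one model protein in one background. Confirm slower clustering and increased inheritance with your enzyme before screening.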